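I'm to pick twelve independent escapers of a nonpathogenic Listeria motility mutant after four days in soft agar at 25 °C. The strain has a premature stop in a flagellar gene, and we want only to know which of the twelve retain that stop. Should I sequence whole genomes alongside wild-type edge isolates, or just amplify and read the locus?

These clones will be the winners of a prolonged competition, and winners can carry advantages unrelated to their original fault. Soft agar can select mutations even in wild type, probably for quicker spreading. If I were naming suppressors by counting hits across genomes, I could credit one of those, and I'd need selected wild type to expose it.

But I'm asking about one known codon. My escapers may well gain adaptations elsewhere, and none of them can change whether that stop codon is still present in the DNA. Wild-type edge genomes would add nothing to the answer.

I'll purify the twelve, amplify the locus, and compare their Sanger reads with the parent's.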